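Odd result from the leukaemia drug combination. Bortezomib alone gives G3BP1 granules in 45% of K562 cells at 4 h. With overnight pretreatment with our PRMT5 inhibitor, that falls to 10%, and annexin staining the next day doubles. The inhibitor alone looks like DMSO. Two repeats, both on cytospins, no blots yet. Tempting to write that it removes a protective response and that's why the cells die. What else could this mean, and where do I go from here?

Protection is plausible, but so far granule loss and death are only correlated. I'd consider these alternatives:

- Pretreatment may weaken eIF2α signalling or lower translation, so fewer granules form. Blot phospho-eIF2α and G3BP1, measure puromycin incorporation, and test arsenite responsiveness.
- PRMT5 inhibition may kill independently, through splicing defects. Blocking splicing can also suppress granules, probably by depleting cytoplasmic mRNA, so both results could share a cause. That's uncertain for PRMT5, so check by oligo(dT) FISH. Confirm target engagement with an SDMA blot and try a second inhibitor.
- Early apoptosis may prevent granules. Costain cleaved caspase-3 at 4 hours and repeat with Q-VD-OPh (20 µM).
- Granules may be delayed or distorted by spinning. Fix in suspension at 2, 4 and 8 hours.

Start with the blots and a third repeat. Then test G3BP1/2 knockout, which should sensitise cells to bortezomib and blunt the inhibitor's added effect if you're right. Meanwhile, write that pretreatment "reduced granules and increased apoptosis".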